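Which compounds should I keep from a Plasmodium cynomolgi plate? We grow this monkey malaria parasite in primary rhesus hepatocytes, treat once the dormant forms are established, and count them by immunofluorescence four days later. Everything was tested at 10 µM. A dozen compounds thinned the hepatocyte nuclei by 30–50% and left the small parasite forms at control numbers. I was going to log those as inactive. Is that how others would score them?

Log them as unresolved, and rerun them tenfold and a hundredfold more dilute. In P. vivax imaging assays, injured hepatocytes often seem unable to dispose of damaged hypnozoites, which still stain and get counted. An overdose of a useful compound can thus resemble no effect. This evidence comes from one platform and may not transfer to your species, so plot parasites and nuclei together against dose. Look for parasite numbers that dip where nuclei are intact and recover where nuclei drop. Keep only compounds with a repeatable dip in healthy cultures.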